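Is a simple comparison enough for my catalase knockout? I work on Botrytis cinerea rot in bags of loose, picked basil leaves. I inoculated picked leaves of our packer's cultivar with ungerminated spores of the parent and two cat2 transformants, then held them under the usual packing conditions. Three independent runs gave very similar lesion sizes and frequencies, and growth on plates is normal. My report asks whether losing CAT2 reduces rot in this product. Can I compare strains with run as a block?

Yes, go ahead with that comparison.

Detached leaves cause trouble when they stand in for infection of living plants generally. Botrytis mutants that handle reactive oxygen poorly can appear almost normal on detached tomato yet be impaired on attached leaves of other species. Someone making a broad claim about virulence would need several hosts and a test of strain × host.

Your product, however, consists of picked basil leaves, and you tested that tissue under its real storage conditions. A defect that appeared only on an intact bean plant would not change your answer about the bags.

Subtract the droplet footprint from each infected area and scale to the parent's mean in that run. Fit strain with run as a block, allowing for leaves from the same plant and repeated spots on a leaf. Give each transformant's difference from the parent with a confidence interval, alongside lesion frequency. If those intervals exclude a reduction that would matter to the packer, report that losing CAT2 did not meaningfully reduce rot in this cultivar under these conditions.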